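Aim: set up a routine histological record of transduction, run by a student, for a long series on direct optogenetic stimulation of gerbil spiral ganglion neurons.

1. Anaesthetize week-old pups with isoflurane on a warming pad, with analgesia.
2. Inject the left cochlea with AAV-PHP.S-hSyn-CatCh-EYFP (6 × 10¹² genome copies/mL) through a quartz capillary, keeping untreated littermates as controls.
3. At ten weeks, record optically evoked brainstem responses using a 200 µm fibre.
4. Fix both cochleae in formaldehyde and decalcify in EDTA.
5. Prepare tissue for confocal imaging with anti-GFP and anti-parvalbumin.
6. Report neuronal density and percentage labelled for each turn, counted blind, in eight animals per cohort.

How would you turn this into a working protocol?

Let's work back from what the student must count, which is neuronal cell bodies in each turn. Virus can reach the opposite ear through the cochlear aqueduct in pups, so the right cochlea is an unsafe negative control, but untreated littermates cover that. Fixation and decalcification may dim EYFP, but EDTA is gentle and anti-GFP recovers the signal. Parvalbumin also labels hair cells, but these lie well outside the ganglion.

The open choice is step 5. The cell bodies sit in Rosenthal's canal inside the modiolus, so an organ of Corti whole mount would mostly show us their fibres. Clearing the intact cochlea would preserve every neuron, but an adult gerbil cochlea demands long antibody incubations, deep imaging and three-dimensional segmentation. Sections would be easier for a student, but before choosing their plane we should ask whether counting neurons is enough to support direct stimulation. Could anything else in this ear respond to light? The pups are never deafened, and their inner hair cells meet the same high local dose of virus. We are relying on hSyn to keep those cells silent, yet a selective promoter can leak when many vector copies enter a cell. Hair cells expressing CatCh could then excite the nerve synaptically, and ganglion counts would give no warning. We need to score them too, and a thin mid-modiolar section crosses their row, leaving too few to judge.

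We would make two changes. For step 5, we cut roughly 220 µm vibratome sections perpendicular to the modiolus, so that each turn shows a run of hair cells with its ganglion. These get about 72 hours in primaries and 48 in secondaries before clearing and confocal stacks. For step 6, the student routinely reports density and percentage labelled for both inner hair cells and neurons, blind and against untreated littermates.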